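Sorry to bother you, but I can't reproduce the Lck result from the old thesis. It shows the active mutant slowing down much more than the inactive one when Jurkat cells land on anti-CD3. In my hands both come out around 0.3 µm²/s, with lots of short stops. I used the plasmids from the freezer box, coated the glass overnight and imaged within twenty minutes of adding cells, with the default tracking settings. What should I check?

Check the tracking settings first, since two constructs giving the same value with many short stops suggests the analysis is flattening the difference. In order, I'd look at these:

- The default linking distance may cut off fast steps. Use the thesis settings, or try 600 to 800 nm at 20 ms per frame. Keep spots sparse, and match the original frame rate and definition of a stop.
- You may be imaging too late. Early signaling peaks within a few minutes, so add cells on the microscope and record two to five minutes after each lands.
- The cells may not be activating. Coat with fresh OKT3 or UCHT1 at about 10 µg/ml, and look for rapid spreading or phospho-ZAP70. Use isotype-coated glass for comparison, since poly-L-lysine can itself trigger cells.
- The plasmids may be mislabeled. Sequence both, expecting typically Y505F for active and K273R or Y394F for inactive.

The quickest test is to run an original thesis movie through your analysis. If the difference disappears, it's the settings. If it survives, look at your acquisition and samples, and thaw early-passage Jurkats if everything else checks out. Without the old movies, retrack yours at several linking distances.

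If you label with a dye, check the glass beside the cells too, as stuck dye creates false stops.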